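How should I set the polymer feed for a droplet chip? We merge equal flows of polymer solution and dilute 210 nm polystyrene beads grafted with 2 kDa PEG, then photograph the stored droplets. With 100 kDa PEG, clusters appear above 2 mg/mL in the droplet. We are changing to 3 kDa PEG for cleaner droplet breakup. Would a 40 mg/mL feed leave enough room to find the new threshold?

Scaling the old threshold by coil size is the usual approach, but it badly underestimates the short-chain dose for grafted beads. Multiply the mass concentration by 40–50 instead, giving 80–100 mg/mL inside the droplet. Your feed delivers only 20 mg/mL, which will probably do nothing. Prepare 300 mg/mL and dilute it to cover final concentrations of 40–150 mg/mL, with a polymer-free control. Watch for rapid separation and settling within the droplets. Evidence for this factor is limited, so locate the threshold with that series, and recheck droplet breakup at these concentrations.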